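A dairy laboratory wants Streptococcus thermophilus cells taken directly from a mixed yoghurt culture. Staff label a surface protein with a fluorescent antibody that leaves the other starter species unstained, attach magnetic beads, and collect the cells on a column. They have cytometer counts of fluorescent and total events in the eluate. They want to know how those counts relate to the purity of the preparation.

Reporting the fluorescent percentage could overstate purity. A coccus stuck to a foreign rod is captured whole and counted as one positive event. With T targets, U free outsiders and A attached outsiders, cytometry reports roughly T/(T + U), whereas purity is T/(T + U + A).

Rinsing reduces only U. To reduce A, incubate the labelled, bead-bound cells, free of serum, in 0.25% trypsin-EDTA at 37 °C for 15 minutes before the column. This can preserve signal and retention, but your antigen may be more sensitive. Check recovery against an untreated portion, then plate and sequence.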